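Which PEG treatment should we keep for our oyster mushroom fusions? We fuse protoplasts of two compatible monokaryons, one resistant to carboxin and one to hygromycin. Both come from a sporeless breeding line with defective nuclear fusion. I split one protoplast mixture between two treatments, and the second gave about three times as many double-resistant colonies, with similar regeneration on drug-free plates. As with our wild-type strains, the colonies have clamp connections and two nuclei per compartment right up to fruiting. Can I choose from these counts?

You can, and they favor the second treatment.

A nuclear fusion defect distorts this sort of count when the organism normally merges its nuclei shortly after its cells join. Products may then form perfectly well but fail to become colonies, as appears to happen in Cryptococcus deneoformans lacking KAR5. Merely being capable of making dikaryons would not rule that out.

What settles your case is that even your wild type grows with two separate nuclei all the way to fruiting. Karyogamy belongs to the basidia, long after you count the plates, so the defective step is not needed to make a colony.

Use the ordinary calculation. For each treatment, correct the counts for dilution and volume, then divide double-resistant colonies by colonies regenerated without drugs. Divide the second treatment's frequency by the first to express the improvement. As in any protoplast experiment, include each parent alone on the selective medium and repeat with fresh preparations. If the advantage holds, adopt the second treatment.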